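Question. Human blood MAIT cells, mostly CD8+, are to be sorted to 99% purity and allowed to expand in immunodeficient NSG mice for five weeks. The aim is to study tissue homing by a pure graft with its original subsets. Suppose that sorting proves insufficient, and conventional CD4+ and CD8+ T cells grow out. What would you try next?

Model answer. The wanted and unwanted cells share the obvious depletion targets, which tempts one to dismiss antibodies. However, the makeup of a population after expansion cannot safely be read from what a brief treatment could bind beforehand. Rejecting anti-CD8 because these MAIT cells express CD8 might discard a workable solution.

In Rag2−/−γC−/− hosts given mouse lung MAIT cells, 0.1 mg each of anti-CD4 and anti-CD8 on day 2 and day 5 or 6 clears conventional cells with little lasting change in MAIT frequency or subsets. Since the cause is unknown, human cells may respond differently.

I would therefore pilot two early doses of antibodies against human CD4 and CD8, titrated afresh, alongside untreated recipients. At week five I would count MAIT and tetramer-negative T cells in each tissue, excluding epitope masking. I would adopt the course only if contaminants disappeared while MAIT numbers, subsets and distribution remained comparable.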